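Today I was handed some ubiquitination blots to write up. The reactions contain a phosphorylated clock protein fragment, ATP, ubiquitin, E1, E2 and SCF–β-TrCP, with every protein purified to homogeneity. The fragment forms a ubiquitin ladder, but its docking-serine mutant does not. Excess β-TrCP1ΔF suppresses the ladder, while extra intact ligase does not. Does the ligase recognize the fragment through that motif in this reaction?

Ladders like these form when the receptor holds a substrate beside ubiquitin-loaded E2. In cells, mutating or covering the motif could also displace an unknown partner, and I would want a double knockout with add-back. Cellular findings vary between labs, so any later claim about cells needs that check.

These tubes contain only purified components, however, leaving no other partner to displace. The usual reading stands. I'll quantify the ladders and write that SCF–β-TrCP ubiquitinates the fragment in vitro by recognizing its docking motif.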